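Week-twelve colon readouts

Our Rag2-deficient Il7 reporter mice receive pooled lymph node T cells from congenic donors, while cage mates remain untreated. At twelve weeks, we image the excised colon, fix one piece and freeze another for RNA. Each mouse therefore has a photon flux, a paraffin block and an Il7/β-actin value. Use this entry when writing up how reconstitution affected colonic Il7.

Report cell number and expression separately, because dimmer colons can have higher Il7/β-actin.

1. Count epithelial cells. T cells consume the IL-7 sustaining epithelial overgrowth, so light falls as producers disappear.
2. Read qPCR as approximate expression per cell, since normalization largely cancels epithelial loss. Expect a modest rise, apparently because IL-7 receptor signaling now represses Il7 less.
3. Divide the light fold change by the cell-number fold change, and check that its direction matches qPCR. Other labs report mixed results, so verify this in each cohort.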